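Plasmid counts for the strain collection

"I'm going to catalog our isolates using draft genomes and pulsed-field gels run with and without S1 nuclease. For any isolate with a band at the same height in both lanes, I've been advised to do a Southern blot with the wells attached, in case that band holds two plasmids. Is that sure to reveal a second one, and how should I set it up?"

Yes, provided you have a specific probe for it. The blot follows each replicon separately, whereas a stain cannot distinguish a visible plasmid from a similarly sized circle that joins it after S1.

1. List candidates from unplaced contigs, especially those with replication genes, so you know what to probe. Confirm suspected circles by outward PCR and junction sequencing.
2. Make a unique probe for each and rule out cross-hybridization. One replication gene probe can miss unrelated plasmids.
3. Load both lanes equally and transfer the wells too, since unopened circles can remain there.
4. Count two plasmids when one signal shifts from the well onto another's band after S1. A signal at the band in both lanes counts as one replicon of undecided shape, because some circles band untreated.
5. Settle shape by cutting once, far from any putative ends. Circles yield one full-length fragment, and linear plasmids yield two shorter ones, of which your probe may see only one.
6. Enter an exact number when the blots and assembly identify the same replicons. Until then, enter the band count as a minimum.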